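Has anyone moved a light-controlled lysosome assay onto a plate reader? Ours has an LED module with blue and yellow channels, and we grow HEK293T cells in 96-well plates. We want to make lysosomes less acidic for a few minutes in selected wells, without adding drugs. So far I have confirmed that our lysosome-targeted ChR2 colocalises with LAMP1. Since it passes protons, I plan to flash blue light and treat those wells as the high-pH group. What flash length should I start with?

**Best answer:** Change the opsin first, because those wells will probably become more acidic. While V-ATPase is running, lysosomal ChR2 lowers luminal pH despite passing protons. It raises pH only once the pump is blocked, whatever instrument supplies the light.

Express the chloride pump NpHR3.0 on lysosomes together with lysosomal pHluorin. Illuminate at 594 nm, read with weak 488 nm excitation, and look for brightening over one to three minutes relative to illuminated wells without opsin. The evidence is limited to HEK293T cells, so verify the direction on your own reader before assigning groups.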